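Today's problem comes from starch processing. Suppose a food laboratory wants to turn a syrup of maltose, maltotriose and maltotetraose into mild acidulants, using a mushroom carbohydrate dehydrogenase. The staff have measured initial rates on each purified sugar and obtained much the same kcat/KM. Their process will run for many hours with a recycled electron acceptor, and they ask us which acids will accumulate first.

A constant measured briefly on one sugar comes from an enzyme that had no choice of substrate. Using it for a syrup assumes that relative rates equal the ratio of efficiencies times the ratio of concentrations. Yet a dehydrogenase can favor longer chains more than that predicts, even when its separate progress curves look alike. We do not know why, and the evidence covers only one enzyme acting on other short sugars. For this syrup, you have to look.

So put the sugars together, at 5 mM each, and also run each alone, all in triplicate. Use the acceptor system intended for the process. A reasonable start is 0.2 mM benzoquinone in 10 mM ammonium acetate, with 1 mU of dehydrogenase and 3 mU of laccase per micromole of sugar. Notice that the mixture needs triple the amount of both enzymes.

When should you sample? Try 1, 3, 7 and 24 hours, and move earlier if necessary. You must catch the reaction unfinished, because at the end every sugar looks equally good.

Now measure every sugar and every acid. Use hydrophilic interaction chromatography with evaporative light scattering, giving each compound its own quadratic curve. A suitable oligosaccharide oxidase with catalase will make your acid standards. For quick screening, negative-mode electrospray with ammonium chloride shows each deprotonated acid 20 m/z below its sugar's chloride adduct. Divide the acid's peak height by the pair's sum, but calibrate against chromatography, since midway estimates can be roughly twenty percentage points high.

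Before interpreting anything, add sugar and acid for each length. Changing totals could mean that an amylase is cutting your long chains.

Finally, call each converted fraction f and calculate ln(1 − fA)/ln(1 − fB). Compare that selectivity with the efficiency ratio, remembering that both are uncertain. Simple competition holds it constant, so if it moves, try adding product acids. These mixture measurements are what you report to the food laboratory.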